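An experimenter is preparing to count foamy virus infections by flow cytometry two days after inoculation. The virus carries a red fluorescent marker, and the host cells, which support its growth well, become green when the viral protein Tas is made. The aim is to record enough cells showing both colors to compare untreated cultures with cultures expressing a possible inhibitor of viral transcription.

If a fraction f of N cells is red and a share p of those is green, double positives number k = N × f × p. Therefore, collect N = k/(f × p).

Constitutive red markers also label silent or defective genomes, so start from p = 0.1. Assuming half leaves you about fivefold short. Evidence for this value is narrow, so pilot each condition.

Tas-linked markers omit that inactive majority, shrinking f and pushing p toward one. Inhibition consequently lowers f with linked markers but mainly p with constitutive ones. Identify the promoter and report both.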